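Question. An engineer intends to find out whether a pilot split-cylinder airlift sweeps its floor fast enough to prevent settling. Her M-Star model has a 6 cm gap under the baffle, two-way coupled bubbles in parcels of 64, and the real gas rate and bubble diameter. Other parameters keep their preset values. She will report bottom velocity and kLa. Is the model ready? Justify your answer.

Model answer. The flow is generated by many small bodies, which the calculation treats in groups. Matching their size and supply rate fixes how much material enters, but leaves open how hard each group acts on the fluid. Any rule giving less than the sum of the members' forces weakens the flow.

M-Star's preset has been a square root, so 64 bubbles act as eight. Circulation will be roughly half that from individual tracking, and a satisfactory design could be condemned. Longer bubble residence adds area and keeps kLa believable.

She should first check the third-law coupling exponent and set it to 1, making force proportional to bubble count and restoring pilot-scale velocity. She should then compare time-averaged velocity, holdup and kLa separately with a one-bubble-per-parcel run, and validate against measured circulation. Since concentrated forces can cause instability, particularly at industrial scale, she should also confirm that the surface stays stable and no cell's gas fraction exceeds one.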